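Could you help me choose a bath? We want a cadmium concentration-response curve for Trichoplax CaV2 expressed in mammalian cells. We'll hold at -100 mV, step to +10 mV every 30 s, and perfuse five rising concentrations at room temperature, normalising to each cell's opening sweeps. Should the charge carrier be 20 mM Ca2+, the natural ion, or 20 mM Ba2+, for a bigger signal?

Your concentration rises along with the number of pulses delivered, and everything is scored against the start. In any cumulative design, signal lost through repeated measurement gets credited to the treatment.

That separates your two baths. With Trichoplax CaV2, Ca2+ currents hold steady at your interval, but Ba2+ currents dwindle with successive pulses, even given 60 s rests at -100 mV. Nobody knows why. The loss distorts current-voltage curves, and in your experiment it would add to the apparent block, making cadmium look more potent than it is and its washout less complete.

So use Ca2+ if the currents are large enough to measure, and keep the 30 s spacing. If you need Ba2+, put a 50 ms step to -200 mV immediately before every test pulse, which stops the decay. Before adding cadmium, repeat the +10 mV step and confirm that peak amplitude stays level, watching the leak because this voltage can strain seals. Should you compare block between the two ions, give the same prepulse in both.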